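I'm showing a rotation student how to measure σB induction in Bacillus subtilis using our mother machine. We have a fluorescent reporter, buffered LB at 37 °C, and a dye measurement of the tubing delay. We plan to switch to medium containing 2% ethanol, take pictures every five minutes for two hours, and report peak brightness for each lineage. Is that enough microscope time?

Start imaging before the ethanol reaches the cells, using your dye measurement, so that you capture both baseline and the early peak. Then subtract each lineage's baseline from its peak brightness.

Two hours is enough. Waiting much longer becomes necessary with a slow inducer such as 60 µg/ml mycophenolic acid, whose signal is only halfway up after about 190 minutes and must be scored on its later plateau. Your stressor is 2% ethanol, which produces a prompt, transient response, so the standard short recording fits. Keep the booking you have.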